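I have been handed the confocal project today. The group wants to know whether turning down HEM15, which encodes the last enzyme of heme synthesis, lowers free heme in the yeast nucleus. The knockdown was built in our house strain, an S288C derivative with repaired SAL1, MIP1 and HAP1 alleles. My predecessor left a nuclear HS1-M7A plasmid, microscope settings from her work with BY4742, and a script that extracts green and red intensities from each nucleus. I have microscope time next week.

First I must match the sensor to the HAP1 genotype, and with a repaired allele that means getting nuclear HS1. M7A sat comfortably in midrange for my predecessor because BY4742 has defective Hap1. Restoring Hap1 lowers free heme, including in the nucleus, so her sensor may be empty before the knockdown begins. I could collect beautiful images and wrongly conclude that nothing changed.

What baseline should I expect? Roughly 70% for HS1 and a few percent for M7A, but those are thinly supported cytosolic figures from W303. I will spend my first session imaging both nuclear sensors in untreated cells, then keep whichever has more room to drop relative to variation between cultures.

Both need limits measured in this strain on this microscope. Heme-depleted cells give R_empty, and permeabilized cells saturated with hemin give R_full. The script can then turn each green/red ratio R into occupancy using (R − R_empty)/(R_full − R_empty).

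If M7A is nearly empty while HS1 is well loaded, I should not call the cells heme-deficient. Total heme needs its own assay.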